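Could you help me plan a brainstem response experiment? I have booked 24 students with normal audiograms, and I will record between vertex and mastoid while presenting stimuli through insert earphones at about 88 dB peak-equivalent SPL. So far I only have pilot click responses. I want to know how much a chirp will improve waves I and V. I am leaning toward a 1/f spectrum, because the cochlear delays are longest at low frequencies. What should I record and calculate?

Make white your leading candidate. At your level, low frequencies also drive the cochlear base. A chirp separates that drive in time from the base's own frequencies, which probably explains why basal responses shrink. A pink spectrum deepens this loss without raising the percentage gain at the apex. Expect white chirps to help wave V substantially and wave I less. Expect pink chirps to help wave V modestly and wave I hardly at all.

1. Build a white pair and a pink pair, matching click and chirp in magnitude spectrum and energy. Have each chirp compensate a delay of 4.54 × f^(−0.436) ms, with f in kHz.
2. Record all four stimuli at your intended level, in quiet and in spectrally matched noise highpassed at 8, 4, 2, 1 and 0.5 kHz. Do not skip the masked chirps, because time-shifting click responses cannot reveal the loss.
3. Subtract successive responses, starting with quiet minus the 8 kHz condition. The 0.5 kHz condition itself supplies the lowest band.
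4. Align click and chirp within each band. Integrate absolute amplitude over about 2–5 ms for wave I and 5–9 ms for wave V, adjusting to your latencies.
5. Calculate 100 × (chirp − click)/click per band, and bootstrap over students. Reliably negative basal values mean that something is opposing synchronization. Confirm that the bands account for your broadband result.
6. If wave I disappoints, hold off retuning the sweep. First see whether the I–V interval falls steadily with band frequency, and whether summing bands on average wave-I latencies beats using wave-V latencies. Neither is likely, and sex-specific timing is unlikely to help. Individual alignment may help, but test it on held-out trials, because noise aligns too.

The mechanism is inferred and the band pattern is provisional, so let your own measurements decide. The ranking could differ near threshold or with hearing loss.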